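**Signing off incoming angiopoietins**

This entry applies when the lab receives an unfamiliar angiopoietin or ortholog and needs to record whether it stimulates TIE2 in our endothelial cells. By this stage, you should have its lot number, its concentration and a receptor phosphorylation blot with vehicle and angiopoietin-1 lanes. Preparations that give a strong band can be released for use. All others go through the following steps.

1. Treat confluent coverslips for one hour, including both controls. Weak ligands may activate only junctional TIE2, which lysates dilute toward baseline.
2. Fix and stain total and phospho-Tyr992 TIE2 to preserve their locations.
3. Trace junctions with the phospho channel hidden to avoid bias.
4. Divide background-subtracted phospho by total signal there, because recruitment also increases brightness.
5. Record "active" if the ratio reproducibly exceeds vehicle over at least three experiments. "Inactive" requires negative imaging and valid controls.
6. Confirm specificity by knockdown, since supporting evidence covers few ligands.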